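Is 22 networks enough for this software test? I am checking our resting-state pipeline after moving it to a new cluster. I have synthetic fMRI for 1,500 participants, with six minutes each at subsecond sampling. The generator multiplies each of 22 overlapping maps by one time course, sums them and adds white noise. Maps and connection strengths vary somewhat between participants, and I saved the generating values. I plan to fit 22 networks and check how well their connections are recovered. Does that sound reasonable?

Your generator gives every network exactly one time course, and that makes 22 the right starting point.

With real brains, a specialist would hesitate over such a small number. Broad networks contain subcomponents with their own dynamics, and combining them probably creates spurious connections. That is why stochastic PROFUMO on large cohorts tends to give sparser, more consistent connectivity at 100–150 modes. Your networks have no such internal structure, so additional modes would have nothing of that kind to recover. Carry on with your plan.

1. Fit 22 modes with your normal settings, recording the software version and random seed so that the test can be repeated.
2. Check that all 22 group maps are present and contain signal. A missing source can distort the partial correlations among those remaining.
3. Match estimated maps to generating maps one to one by spatial correlation. Reorder the time courses accordingly and correct any sign flips.
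4. Compare each participant's maps with their own true maps, to confirm that the fit recovers individual variation.
5. Obtain partial correlations from the estimated time courses, using a Tikhonov parameter of 0.01 initially. Process the saved time courses identically, so that regularisation and scan length affect both sides alike.
6. Apply z = atanh(r) to the off-diagonal entries. For each participant, correlate the estimated and true upper triangles and calculate their root mean squared difference.
7. Compare between-participant similarity with the same quantity in the generating data. You want the two to agree, since excess similarity could indicate too much shrinkage.
8. Repeat with another seed, and compare with the old cluster's output if you have it.

If recovery is poor, examine convergence, noise level and map matching. If it is good, you have shown that the installation works on these data. The dimensionality for real scans will need its own assessment.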